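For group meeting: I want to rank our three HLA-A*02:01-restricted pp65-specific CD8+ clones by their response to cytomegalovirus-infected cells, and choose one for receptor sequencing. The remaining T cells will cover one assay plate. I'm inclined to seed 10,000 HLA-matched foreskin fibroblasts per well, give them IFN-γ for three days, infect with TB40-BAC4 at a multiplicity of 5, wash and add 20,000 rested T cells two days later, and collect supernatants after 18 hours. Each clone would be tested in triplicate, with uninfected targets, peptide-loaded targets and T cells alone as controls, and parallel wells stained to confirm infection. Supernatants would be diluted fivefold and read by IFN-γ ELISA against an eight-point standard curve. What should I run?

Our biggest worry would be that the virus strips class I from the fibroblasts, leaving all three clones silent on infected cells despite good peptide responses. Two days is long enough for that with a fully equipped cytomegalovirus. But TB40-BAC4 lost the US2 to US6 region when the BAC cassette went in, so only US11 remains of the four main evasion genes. That gene attacks the very allotype our clones share, and we have no cells for a repeat. Does the plate contain any infected target that we have good grounds to think they will see? At present it does not.

Here we need experimental findings on the strains, which their genotypes would not predict. AD169 is generally recognized, probably because it brings in so much pp65, whereas TB40-BAC4 can yield no pp65 response when co-culture starts at 48 hours, primed or not. That observation rests on little evidence, and results vary among laboratories. Putting both strains side by side will show whether it holds for us.

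We'll add nine wells of AD169-infected fibroblasts from the same line, three per clone, and measure TB40-BAC4 supernatants and their uninfected controls without dilution. After subtracting background, we'll express each response as a fraction of that clone's peptide response. We'll sequence the best responder to TB40-BAC4 if those wells separate the clones, and otherwise the best on AD169, labeled as a laboratory-strain result.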